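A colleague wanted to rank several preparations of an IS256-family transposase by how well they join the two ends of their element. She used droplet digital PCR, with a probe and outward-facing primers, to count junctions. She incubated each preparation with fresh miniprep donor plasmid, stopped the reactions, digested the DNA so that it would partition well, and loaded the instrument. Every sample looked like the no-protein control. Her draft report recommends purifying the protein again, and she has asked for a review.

The report cannot yet blame the protein. Miniprep DNA is mostly supercoiled, and a copy-out/paste-in transposase can fail to make detectable junctions on supercoiled donor while working on the same plasmid cut open. Her digest came after the reaction had stopped, so the enzyme never met the linear form. Digital counting cannot recover junctions that were never made.

She should move the digest to the start. Cut the donor once in the backbone, leaving both ends and their flanks intact, clean it up, and then add submicromolar transposase. Make this the main condition, with an equal amount of supercoiled donor alongside. Cut that comparison sample after stopping it, so that both enter the droplets in the same form. Keep the no-protein control, add a linear donor with only one end, and sequence cloned products before treating positive droplets as junctions.

The preference for linear donor is known from just one enzyme and may not apply to hers. Her instrument is well suited to checking it. Adding relaxed circular donor would also help distinguish relaxation from an effect of free DNA ends.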